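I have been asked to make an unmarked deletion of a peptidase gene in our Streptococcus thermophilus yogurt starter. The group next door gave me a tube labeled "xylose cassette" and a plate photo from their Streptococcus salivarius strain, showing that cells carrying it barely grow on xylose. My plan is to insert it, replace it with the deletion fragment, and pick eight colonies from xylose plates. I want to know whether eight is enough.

That photo shows another species, and the label gives no repressor allele. Cassettes that perform alike in one host can differ a thousandfold in a close relative through one repressor residue, so mine might not select at all. I will sequence it and insert several variants at the peptidase locus in our starter. For several clones of each, I will divide CFU/mL without xylose by CFU/mL with it. I want at least 1,000, with normal uninduced growth. A ratio near one means changing variants, because eight colonies would almost certainly all be unedited.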